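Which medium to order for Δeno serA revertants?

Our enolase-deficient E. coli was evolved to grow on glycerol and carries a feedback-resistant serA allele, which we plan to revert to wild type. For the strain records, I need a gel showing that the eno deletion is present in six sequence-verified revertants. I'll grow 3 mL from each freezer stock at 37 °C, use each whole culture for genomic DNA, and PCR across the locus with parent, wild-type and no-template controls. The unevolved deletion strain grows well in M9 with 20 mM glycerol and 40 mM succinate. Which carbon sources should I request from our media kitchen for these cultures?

The choice depends on what the revertants can still make. Without enolase, glycerol supplies the sugar phosphates and 3-phosphoglycerate but cannot reach PEP and pyruvate by the normal route. Feedback-resistant SerA plausibly lets your evolved strain get around the gap by making excess serine and deaminating it to pyruvate. Restoring wild-type serA may close that route, so glycerol alone could give you empty tubes or select for suppressors. Succinate feeds metabolism below the block and removes the need for the bypass.

Might the evolved background have lost the ability to use that mixture? It is possible, since it may carry other mutations, but nothing you describe points to a defect in succinate uptake or gluconeogenesis. The unevolved deletion strain grows well on it, and wild-type SerA still makes enough serine for biosynthesis, so no amino acid supplement is called for. Even a modest 3 mL culture provides far more DNA than a PCR needs.

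Relaxing selection would matter if you were going to propagate these cultures or measure their phenotype. Here each one goes entirely into a DNA prep, and a suppressor arising during growth would not restore a deleted gene or alter your freezer stock.

As for the gel, growth in this medium says nothing about genotype, because wild-type E. coli would grow too. Your PCR handles that, though. Amplifying across the locus identifies the deletion by a product of the expected size, so a failed reaction cannot pass for a deletion, and the parent, wild-type and no-template lanes cover the size comparison and reagent contamination. The parent will look just like the revertants, but sequencing has already distinguished them.

Request M9 with 20 mM glycerol and 40 mM succinate, and use it for all six revertants and both control strains. I am very confident it will do the job.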